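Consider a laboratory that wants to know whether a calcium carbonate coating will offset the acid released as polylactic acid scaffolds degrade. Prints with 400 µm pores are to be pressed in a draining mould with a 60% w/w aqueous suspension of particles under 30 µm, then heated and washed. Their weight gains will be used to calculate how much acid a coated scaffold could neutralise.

The conventional approach is to load gently to a fixed force, but this would understate the neutralising capacity available. Travel at 1–5 mm/min is found in practice to deposit little carbonate, even when the full force is attained. Deposition increases with pressing rate to a ceiling of about 6–8% of final mass, reached at around 100 mm/min. The capacity should therefore be calculated from specimens pressed at 100–200 mm/min, in a single stroke, to a force below that at which a spare print yields.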